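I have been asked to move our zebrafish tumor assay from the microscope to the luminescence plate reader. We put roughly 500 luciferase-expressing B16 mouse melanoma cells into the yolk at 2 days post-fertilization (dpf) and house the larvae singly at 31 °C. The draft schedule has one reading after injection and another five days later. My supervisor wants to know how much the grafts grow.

Two readings won't tell me. With B16 at this temperature, I should expect about 1.7 times the starting burden by day 3, or 2.5 times for tumor-repopulating cells, then a sudden fall at 5 to 6 dpf. A day 5 reading could miss all that growth, whatever the detector. Dexamethasone prevents the fall, which hints at host immunity without proving it.

I can't just move the reading to day 3, though. Labs get different curves, and yolk grafts may stall or shrink even when the cells thrive elsewhere. I need to see ours.

First I'll check that light output, B, is proportional to injected cell number, keeping substrate dose and timing constant. Then I'll pilot yolk against the perivitelline space at the same temperature, reading daily and recording larval age.

If there is a peak, I'll fix that day for the main run and report B(peak)/B(0) for growth and B(final)/B(peak) for persistence. Otherwise, B(final)/B(0) will do. Any fall calls for a tolerated dose of dexamethasone against vehicle. I'll keep the microscope for counting distant foci.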